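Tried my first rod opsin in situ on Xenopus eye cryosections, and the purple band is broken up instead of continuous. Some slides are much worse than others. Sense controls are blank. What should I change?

Start with section quality and adhesion. A broken band that varies between slides most often means the photoreceptor layer is tearing or lifting. Before rerunning, examine the gaps on a bad slide in phase or DIC, with DAPI if you can, and see which of these fits.

1. If tissue is missing or torn, cryoprotect in 30% sucrose overnight and cut at 12 to 16 µm with a fresh blade onto Superfrost Plus slides. Dry for one to two hours before use. Halve the proteinase K treatment, postfix for 10 to 20 minutes in 4% paraformaldehyde, and wash gently. In larger eyes, remove the lens before embedding, because it can drag through the section.

2. If intact stretches are blank, suspect bubbles or drying, especially when the patches are round or near the slide's edge. Use about 150 to 200 µl of probe mix per slide, lower the coverslip slowly, and keep slides level in a sealed chamber humidified with 50% formamide and SSC. Float the coverslips off in warm SSC, and keep sections covered during antibody and colour steps.

3. If the band is faint and grainy throughout, develop longer or try twice the probe concentration. Rod opsin is abundant, so if it needs more than a few hours, check the probe on a gel.

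4. If the gaps are regular and about one cell wide, they are probably normal. Xenopus has many cones between its rods, and the message sits mainly in the rod inner segments, so a good band can look beaded. In pigmented animals, melanin can also hide some signal, which peroxide bleaching will reveal.

Next time, photograph a few sections before starting so you can tell cutting damage from later loss, and run adjacent slides with full, half and no proteinase K. If the same intact stretch is blank on consecutive sections, try another eye, opened before fixing to let the fixative in evenly.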